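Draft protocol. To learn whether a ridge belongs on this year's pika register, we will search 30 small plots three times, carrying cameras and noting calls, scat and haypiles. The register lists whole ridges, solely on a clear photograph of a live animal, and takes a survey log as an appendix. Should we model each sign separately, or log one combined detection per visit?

Comments. Fallible judgments will be repeated over much ground that may be vacant. Wherever each positive is believed, occasional slips accumulate into a sizeable overcount. In an occupancy estimate, stale scat and calls from beyond the boundary would make empty plots seem inhabited, and each sign would need its own error rate.

Such slips may well enter this log. To do harm, however, they must count towards the answer, and here only a photograph counts. No number of misplaced calls can put the ridge on the register or keep it off. The combined record will do.

1. Search every plot three times.
2. Log whether any sign was noted on each visit.
3. Submit the log with any clear photograph of a live pika.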